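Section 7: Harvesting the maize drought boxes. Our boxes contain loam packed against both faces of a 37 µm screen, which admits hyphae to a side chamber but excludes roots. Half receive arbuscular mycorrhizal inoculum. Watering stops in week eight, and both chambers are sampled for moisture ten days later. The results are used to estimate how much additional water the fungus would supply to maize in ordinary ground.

Calibrate the screen before crediting the fungus, because in drying loam it can behave like a partial air gap.

1. Dry replicate fungus-free cores from above, with and without a screen, logging potential on either side of mid-height. Few soils have been tested, so ours needs checking.
2. Using the retention curve, match root-chamber moisture to the upper readings and convert the lower readings to moisture. This predicts screened and unscreened side chambers.
3. Compare both treatments with both predictions. If controls match the screened value and colonized chambers the unscreened one, restored flow explains the difference.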